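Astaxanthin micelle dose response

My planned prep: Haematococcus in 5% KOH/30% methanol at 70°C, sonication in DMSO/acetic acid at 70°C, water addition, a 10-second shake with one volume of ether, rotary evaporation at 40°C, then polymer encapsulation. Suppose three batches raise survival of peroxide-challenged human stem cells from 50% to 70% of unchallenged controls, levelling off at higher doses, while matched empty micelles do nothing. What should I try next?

Take the lowest dose that reaches the plateau and test whether the protection comes with less oxidative damage. Measure lipid peroxidation alongside survival across a few peroxide concentrations, keeping the empty micelles and adding micelles of pure astaxanthin at a matched dose. Then check that the rescued cells still proliferate and differentiate normally.

Three batches with an inactive carrier control give you good reason to believe that the extract protects, preventing about 40% of the cell loss. The pure compound will tell you whether astaxanthin accounts for that activity.

Could the ether and warm drying have spoiled the pigment? Ten seconds of shaking and evaporation at 40°C under reduced pressure are mild, especially beside the earlier 70°C steps, and every batch came through active. Losing a little pigment would mainly raise the nominal dose needed. It wouldn't explain the plateau, because adding more would make up the loss. Saturated uptake or injury that this antioxidant cannot prevent is more likely, so keep the prep as it is.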